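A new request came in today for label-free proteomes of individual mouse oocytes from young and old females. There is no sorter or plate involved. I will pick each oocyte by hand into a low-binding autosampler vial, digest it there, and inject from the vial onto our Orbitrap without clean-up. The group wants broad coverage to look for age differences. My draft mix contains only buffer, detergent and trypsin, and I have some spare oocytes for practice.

A vial is still one pot, and my draft does nothing for cysteines. Those that oxidize or remain bridged, as in the zona pellucida proteins, will take their peptides out of my results. I should reduce them during digestion. Capping them is an avoidable extra step, provided the sample stays acidic afterward.

So I will begin with 1 µL per vial of newly made 1 mM DTT, 100 mM TEAB (pH 8.5), 3 ng/µL trypsin and 1.5 ng/µL Lys-C, the last to catch missed sites. DDM at 0.01% should do. After two hours at 50 °C, without letting the drop dry, I will immediately add 3 µL of 0.5% TFA for a pH near 2 and move the vial to the cold tray. My search must use plain cysteine, since default carbamidomethylation would erase the benefit.

Reports from other labs disagree, so my spares get 0, 0.5, 1 or 2 mM DTT, randomized runs and independent searches. I will keep the smallest dose that gives full cysteine recovery while totals and cleavage hold up. I will also watch for cysteine signals declining as vials wait.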